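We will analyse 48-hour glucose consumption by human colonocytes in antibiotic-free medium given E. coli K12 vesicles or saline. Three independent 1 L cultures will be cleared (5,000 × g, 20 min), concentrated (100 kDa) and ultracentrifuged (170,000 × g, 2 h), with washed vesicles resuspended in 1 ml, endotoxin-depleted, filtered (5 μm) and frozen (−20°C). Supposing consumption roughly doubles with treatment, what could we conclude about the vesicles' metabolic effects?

The reading depends on whether the colonocytes are the only living cells consuming glucose. A dense litre of E. coli contains roughly 10¹² bacteria, so even if the clearing spin removes 99.99%, about 10⁸ remain. The 100 kDa membrane retains them, and ultracentrifugation pellets them with the vesicles. Endotoxin depletion does not sterilize, and cells about 1 by 2 μm pass readily through a 5 μm filter. Freezing at −20°C will kill only some.

Each dose is therefore very likely to contain live bacteria, while the saline contains none. In antibiotic-free medium at 37°C, with doubling times of roughly 30–60 minutes, even a few survivors can become a dense culture within a day or so. They could easily account for the extra glucose consumed, while also acidifying the medium and injuring the colonocytes. Agreement among three preparations would offer no reassurance, because all share the same route of contamination.

We will therefore pass the cleared supernatant through a 0.45 μm filter and the final suspension through a sterile 0.22 μm filter. We will plate each preparation and the 48-hour medium, and incubate vesicles in medium without colonocytes to confirm that glucose stays constant.

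A doubling under the original protocol would support no conclusion about the vesicles' metabolic effects, because bacterial growth is the likeliest cause. Only an increase that persists with sterile preparations would indicate that they raise colonocyte glucose consumption.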